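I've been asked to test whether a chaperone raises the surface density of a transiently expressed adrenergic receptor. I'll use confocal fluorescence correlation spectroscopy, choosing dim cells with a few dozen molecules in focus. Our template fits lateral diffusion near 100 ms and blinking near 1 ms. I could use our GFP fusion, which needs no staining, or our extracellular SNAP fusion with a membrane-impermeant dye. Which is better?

Overexpression could flatten the fluctuations, but a few dozen molecules is comfortably within range.

What bothers me is that I'd be counting the occupants of a structure much smaller than my sampling region. Whatever sits alongside it gets enrolled too. People selecting antibodies on cultured cells run into this: they collect binders to the surrounding matrix and take them for cell binders.

My surroundings are the cytoplasm within a 2 µm focus. GFP lights up receptor on internal membranes, even if none of the tag is cleaved, and that pool is known to diffuse on the millisecond scale. Our template would call it blinking and put it on the surface. A chaperone that merely built up internal receptor could seem to improve delivery.

I'll take SNAP, since the dye should leave most of that pool dark. I still need to identify any fast decay that remains. I'll begin with slow 2D plus fast 3D diffusion, multiplied by photophysics starting at 5–10 µs, and open the pinhole to twice its diameter on a few cells. A fast time that stretches means diffusion, which I'll exclude from the surface estimate. One that stays put means photophysics. If the 3D amplitude proves negligible, I can drop that term.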